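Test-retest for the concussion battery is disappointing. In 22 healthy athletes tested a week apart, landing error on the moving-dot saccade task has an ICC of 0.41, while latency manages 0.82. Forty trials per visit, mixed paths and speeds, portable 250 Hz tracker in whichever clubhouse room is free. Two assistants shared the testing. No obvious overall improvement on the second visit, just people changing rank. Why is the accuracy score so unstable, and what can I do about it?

My best bet is that landing error is picking up each session's calibration and setup. Healthy athletes probably differ by only fractions of a degree, about as much as a portable tracker's error changes between sittings, so ranks shuffle easily. Latency barely depends on spatial calibration, which fits its better ICC.

First, correlate odd and even trial scores within each visit, balancing paths and speeds. Good agreement within visits points to setup or day-to-day state, while poor agreement points to trial noise or too little spread between athletes. Then work through these:

- Setup differences are likely if changes in fixation error predict changes in score. Check whether athletes who switched room or assistant moved most. Use a chin rest, measured viewing distance, consistent lighting and one script, and recalibrate if validation error exceeds about 0.5 to 0.75°. For existing data, subtract each trial's starting fixation offset.
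- Forty mixed trials leave few per condition, and error depends on speed and path. If any dots circle fixation faster than roughly 20°/s, check those trials separately, since even healthy saccades tend to land short and scatter more there. Give everyone the same balanced set, ideally 80 to 100 trials across two or three conditions, after ten practice trials. If trial noise is the whole problem, doubling the count only lifts 0.41 to about 0.58.
- The scoring may add noise. Take medians for primary saccades, exclude blinks and anticipations, and measure against the dot's position at landing. Separate error along the motion from error across it, and add stationary targets as a same-session reference.
- Your athletes may simply be alike, which lowers the ICC even with precise measurement. Calculate the standard error of measurement and multiply by 2.77 for the smallest detectable change, then compare that with the concussion effect you expect.

With 22 people, your ICC's 95% interval runs from roughly zero to 0.7, so aim for about 50 in the repeat. If detectable change stays too large, average two separately calibrated runs, or rely on latency and keep landing error exploratory.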